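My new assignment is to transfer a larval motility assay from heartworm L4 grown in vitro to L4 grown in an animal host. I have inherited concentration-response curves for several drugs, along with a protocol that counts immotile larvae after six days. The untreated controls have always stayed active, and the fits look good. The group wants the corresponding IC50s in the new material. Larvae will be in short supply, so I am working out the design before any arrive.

I am tempted to centre each series on its existing IC50, but active controls and smooth fits do not tell me that those larvae had normal sensitivity. Cultured L4 go on moving while they grow poorly, often moult incompletely and deteriorate internally. Host-reared larvae can be much harder to paralyse, by around two orders of magnitude for moxidectin. Frailty in culture is the probable cause, although that is unproven. With the inherited ranges, I could spend every larva below the start of the curve.

First, and most importantly, I will carry each series up to 300–1,000 times its cultured IC50, wherever solubility allows.

Second, I will keep just one concentration near the old IC50. The rest will go higher, with the closest spacing near the top.

Third, I will prepare the strongest doses in complete medium before the larvae come and examine them for precipitate. That sets my usable ceiling. I will list concentrations as nominal and give the vehicle wells as much solvent as any drug well receives.

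Fourth, I will test cultured larvae at the same time, matching age, isolate and medium. Measuring length and scoring moults will show whether the two groups really differ in development.

Fifth, I will fit the day-six percentage immotile as bottom + (top − bottom) × C/(IC50 + C), with C as concentration. I need observations above and below 50%. A drug that never gets there will be entered as having an IC50 above the highest usable dose, and a curve with no upper plateau will be marked approximate.

When I hand over the numbers, I should explain that a high paralysis IC50 alone demonstrates neither resistance nor failure in animals. I should also say that little evidence exists on how widely this shift applies. Each drug needs its own side-by-side measurement, and candidates should be chosen only after the host-reared results are in.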